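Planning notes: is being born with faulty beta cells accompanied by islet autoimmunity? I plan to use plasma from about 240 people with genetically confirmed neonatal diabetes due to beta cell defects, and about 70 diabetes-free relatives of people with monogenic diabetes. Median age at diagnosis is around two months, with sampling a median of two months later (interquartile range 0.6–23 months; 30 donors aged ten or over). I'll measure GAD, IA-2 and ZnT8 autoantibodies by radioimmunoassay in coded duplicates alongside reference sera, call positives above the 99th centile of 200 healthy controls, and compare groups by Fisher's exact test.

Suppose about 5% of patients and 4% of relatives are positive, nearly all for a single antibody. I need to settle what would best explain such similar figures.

A cutoff at the 99th centile makes about 1% of healthy people positive in each assay. With three roughly independent assays, about 3% will be positive for something, almost always a single antibody. That predicts roughly seven patients and two relatives, against the supposed twelve and three, a modest gap given sampling error and cutoffs set from only 200 controls. Fisher's test would be nowhere near significant. Autoimmune diabetes looks very different, with most recently diagnosed patients positive, often for several antibodies.

Could antibodies have appeared and faded before sampling? Loss generally takes years, whereas half these samples come within two months of diagnosis and three quarters within about two years. Even if all 30 older donors were negative, removing them would only raise prevalence from 12/240 to 12/210, or 5.7%. Fading cannot account for the similarity.

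The best explanation is that both groups show the background positivity built into the thresholds. A small excess remains possible with these numbers, but the result would indicate that congenital beta cell defects are not ordinarily accompanied by islet autoantibodies.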